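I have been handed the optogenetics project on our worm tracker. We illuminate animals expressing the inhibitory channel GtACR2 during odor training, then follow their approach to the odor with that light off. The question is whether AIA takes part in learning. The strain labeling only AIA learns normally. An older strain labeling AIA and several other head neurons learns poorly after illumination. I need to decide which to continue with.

I should keep the older strain. The cleaner one could miss AIA's role if other neurons compensate or its inhibition is weak. I will express sense and antisense GtACR2 RNA in the older strain from a second promoter overlapping it in AIA, then repeat training with and without light. If learning returns under illumination, AIA contributes as part of a circuit. Since RNA knockdown can spread, I will separately target the fluorescent tag and check that only AIA goes dark. I am borrowing this logic from histamine silencing, so that check matters.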